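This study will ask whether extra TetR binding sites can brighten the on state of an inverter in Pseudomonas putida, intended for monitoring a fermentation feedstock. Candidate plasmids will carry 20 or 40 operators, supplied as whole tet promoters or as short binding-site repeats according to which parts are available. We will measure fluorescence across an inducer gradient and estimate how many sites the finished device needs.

The sites come in two different DNA contexts. In E. coli, bare operators decoy TetR more strongly than equally many within promoters, so pooling by count could mislead in P. putida too. We will check by testing both designs at both counts on one backbone, alongside that backbone empty. Each design will be analyzed separately for bright-to-dark ratio and midpoint, since strong decoys can cost sensitivity. Nearly flat curves will receive no midpoint. Bare operators are our provisional choice, and we will adopt the shortest adequate array of the design that proves stronger.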